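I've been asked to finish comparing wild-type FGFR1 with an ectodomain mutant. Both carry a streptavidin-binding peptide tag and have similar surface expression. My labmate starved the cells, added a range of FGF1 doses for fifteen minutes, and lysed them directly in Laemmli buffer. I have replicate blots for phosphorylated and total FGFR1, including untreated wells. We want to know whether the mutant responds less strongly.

These bands arise when FGF1 activates receptors on living cells and lysis preserves their phosphorylation. I would worry about the ligand choice in a streptavidin-agarose pull-down, where FGF1 can stick to the resin and pass for receptor-bound ligand. Here the cells went straight into sample buffer, so the tag was never used and no beads contributed signal. FGF1 is fine. I'll divide phosphorylated by total receptor, subtract each line's untreated baseline, and compare the dose-response curves across replicates as usual.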